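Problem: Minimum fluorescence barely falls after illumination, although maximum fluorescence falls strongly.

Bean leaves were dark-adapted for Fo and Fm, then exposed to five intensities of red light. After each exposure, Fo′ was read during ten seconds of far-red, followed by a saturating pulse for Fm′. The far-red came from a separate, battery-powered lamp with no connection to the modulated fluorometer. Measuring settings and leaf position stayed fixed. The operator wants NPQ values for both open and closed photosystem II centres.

A small fall in minimum fluorescence is expected. In open centres, photochemistry already takes most of the excitation, so additional quenching changes the signal only slightly.

That fall can be artificially reduced when a fluorometer's built-in far-red source raises its measuring-light intensity and inflates Fo′. Here the lamp is separate and independently powered, so it cannot alter the measuring light. Compare Fo with Fo′ as usual, without a far-red correction factor.

1. Match each leaf's Fo′ and Fm′ readings to its own dark-adapted Fo and Fm. Make sure the exported Fo′ is the measured value. A value calculated from Fm′ already assumes equal quenching in both states.

2. Subtract a constant photosystem I contribution from all four readings, since leaving it in underestimates NPQ. Its size depends on the detection band. Measure it, or repeat the analysis with several values around 30% of Fo.

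3. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo for each light step. The final factor matters most here. It accounts for competition from photochemistry, and omitting it makes the result at least fivefold too small in healthy leaves.

4. Calculate NPQclosed = Fm/Fm′ − 1, and divide NPQopen by it to compare the states.

5. Make the ordinary check for relaxation during reopening. Take F′ from immediately before each pulse and regress Fm/F′ − 1 on NPQclosed. Include only points where centres were almost fully and equally open, which excludes readings under actinic light. Treat each leaf separately, because photoinhibition and state transitions can move the intercept. Expect a slope close to the ratio from step 4 and an intercept near Fm/Fo − 1.

6. Report both NPQ values, their ratio and their sensitivity to the photosystem I assumption. An open value below the closed value is plausible and does not by itself indicate a fault.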